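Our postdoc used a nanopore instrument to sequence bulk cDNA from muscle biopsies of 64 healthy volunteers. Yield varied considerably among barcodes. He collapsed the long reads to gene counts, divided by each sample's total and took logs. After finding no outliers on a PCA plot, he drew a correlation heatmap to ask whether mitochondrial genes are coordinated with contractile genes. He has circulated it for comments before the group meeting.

The heatmap is missing one check. Dividing by the total removes yield only from genes whose counts are proportional to it, and long reads offer no guarantee of that. Steeper genes stay positively tied to yield, while flatter ones become negatively tied. Whole blocks can then appear or fade according to whether their trends agree, without disturbing the PCA.

How large the effect is on this instrument is uncertain, so he should measure it. Taking L as the log sum of filtered raw counts, he should obtain Spearman's correlation with L for all normalized genes. With 64 biopsies, the chance band is ±2/√64 = ±0.25, and it should contain about 95% of them. He should inspect both tails and plot the heatmap's genes against L.

If the trends are negligible, the figure stands. If not, since these volunteers form no natural subgroups, he can fit a separate line against L for each gene and redraw the heatmap from the residuals. That also strips out any biology that follows yield, so important pairs need qPCR confirmation, and fibre composition deserves its own check.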